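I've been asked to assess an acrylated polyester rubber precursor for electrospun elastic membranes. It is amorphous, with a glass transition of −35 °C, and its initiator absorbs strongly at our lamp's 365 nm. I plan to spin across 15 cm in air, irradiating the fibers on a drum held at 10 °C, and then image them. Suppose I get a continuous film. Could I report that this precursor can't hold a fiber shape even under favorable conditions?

The usual first doubt would be a mismatch between lamp and initiator, and the absorption rules that out.

But I'm calling cold "favorable" for something that only becomes solid by reacting. Lowering the temperature of such a material postpones its hardening along with its collapse, and I have no grounds to assume the trade is a good one.

At 10 °C my precursor is still 45 degrees above its glass transition. It will creep until enough acrylates link up, with oxygen intercepting radicals all the while. A film might mean only that I had slowed the cure, and my report would condemn the material for my own choice of setting.

Soft liquid crystal acrylates photocured in air can come out better defined, and better aligned, on a drum at about 50 °C than on an unheated one, probably because they gel sooner. That is modest evidence from another chemistry, so for my rubber it's a suspicion to check.

I'll begin with the drum surface near 50 °C under an infrared lamp, then repeat unheated and at 10 °C with the same solution and UV exposure. I'll wash out uncured material with dichloromethane before electron microscopy. If slow gelation is the limit, the warm sample should keep the clearest fibers, and I'll write no verdict until I've seen it.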